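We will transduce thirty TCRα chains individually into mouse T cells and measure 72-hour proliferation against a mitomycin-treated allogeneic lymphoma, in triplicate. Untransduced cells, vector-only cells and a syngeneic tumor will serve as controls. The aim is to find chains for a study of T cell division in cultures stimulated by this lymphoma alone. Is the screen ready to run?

Review: Native receptors will also respond to foreign MHC, but the vector-only cells measure that background.

More interesting is that candidates are judged by one downstream response. Such screens mislead when the response demands something that the desired activity does not. Thus a search for killer chains can lose about half of them by requiring proliferation against tumor cells, probably because tumors supply little costimulation.

Here, however, division against this lymphoma is itself the desired activity. A chain that kills without triggering division may well be rejected, but it would be useless for the proposed study anyway. Run the screen as written, repeat it independently, and keep chains whose allogeneic response significantly exceeds both their own backgrounds and the responses of control T cells.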